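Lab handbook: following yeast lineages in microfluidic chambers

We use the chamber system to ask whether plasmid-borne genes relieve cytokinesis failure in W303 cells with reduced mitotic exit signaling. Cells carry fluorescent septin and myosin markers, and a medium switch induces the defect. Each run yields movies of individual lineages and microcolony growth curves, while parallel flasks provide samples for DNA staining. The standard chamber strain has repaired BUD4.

1. Load both repaired and native BUD4 cells in every comparison. Repair helps visualize split septin rings but can prevent a suppressor from restoring division, so the standard strain alone may understate rescue.
2. For each allele, include cells with and without the defect, carrying either candidate plasmid or empty vector. These eight conditions distinguish suppression from background effects. Do not use bud4Δ, which can itself allow septin clearance.
3. Inspect uninduced cells, because full-length Bud4 can harm some engineered strains before induction.
4. Image about every two minutes. Record collars as split, cleared or persistent, and record constriction independently, because rescued cells often skip splitting. Rebudding distinguishes failed cytokinesis from mitotic arrest.
5. Measure DNA after G1 release in flasks of those same eight genotypes. A returning 1C peak demonstrates division, whereas an expanding microcolony may consist of joined cells. Never pair one allele's movies with the other's histograms.
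6. Verify the empty-vector defect in each background, then report clearance, constriction, division and growth by allele. Some rescues work with full-length Bud4, and the mechanism is unknown, so test every plasmid.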